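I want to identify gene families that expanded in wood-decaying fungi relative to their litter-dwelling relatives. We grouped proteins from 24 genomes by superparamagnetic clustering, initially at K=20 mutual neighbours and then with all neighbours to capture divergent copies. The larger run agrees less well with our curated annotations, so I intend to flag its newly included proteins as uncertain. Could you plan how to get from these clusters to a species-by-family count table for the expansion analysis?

Settle family membership before counting. With all neighbours allowed, established families acquire new links, and their original members can suffer most of the added errors. A merger could then look like an expansion, and your flags would miss it because they cover only newcomers, which may be mostly correct.

First, locate the errors. Add the error change among proteins clustered in both runs to the errors among newly clustered proteins, then subtract the former errors of dropouts. Support for the first term usually dominating is limited, so examine all three.

If established assignments have degraded, recluster from K=2. Scan temperature and freeze each cluster that melts without splitting into at least two groups of three or more. Keep its member with the smallest total distance to the others as a representative. Cluster representatives and unplaced proteins at K=6, repeating the procedure at 20, 64 and all neighbours while additions remain acceptable. On whole genomes, this may improve coverage without beating small-K accuracy.

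Finally, restore each frozen family's members, count every gene once under its earliest assignment, and fit your expansion model. Check leading candidates with gene trees, since early misassignments persist.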